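A counterscreen is meant to catch tumour-reactive T cell receptors that also recognise healthy cells. If it measures only the cytokine TNFα, some slip through, although they trigger granule release. Healthy cells probably display too little antigen to prompt the more demanding cytokine response.

Saturation-transfer NMR is meant to find which parts of a sugar touch a protein. It can omit a central contact whose spectral lines smear out, probably from shuttling between bound and free states. Both methods see only those events that also meet a further condition.

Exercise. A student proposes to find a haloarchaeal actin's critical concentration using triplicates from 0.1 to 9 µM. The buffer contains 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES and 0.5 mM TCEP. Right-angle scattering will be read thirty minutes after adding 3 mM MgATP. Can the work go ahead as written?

Solution. This assay sees only polymer that also scatters above background. Assembly corresponds to recognition or contact, and brightness to ample stimulation or sharp lines. Faint polymer would be scored as monomer in every replicate, and an active protein declared inert. Only the logic is shared, so the fix must come from knowledge of the protein.

A haloarchaeal actin that pellets with ATP can give no scattering at all without a crowding agent. The student should first try 9 µM with and without 17.6% PEG 8000, a starting dose drawn from one protein. ATP should give a clear signal while ADP stays near the blank. If PEG proves necessary, read the series after three hours at 37 °C, subtract PEG-containing blanks, and confirm that the breakpoint roughly matches PEG-free pelleting.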